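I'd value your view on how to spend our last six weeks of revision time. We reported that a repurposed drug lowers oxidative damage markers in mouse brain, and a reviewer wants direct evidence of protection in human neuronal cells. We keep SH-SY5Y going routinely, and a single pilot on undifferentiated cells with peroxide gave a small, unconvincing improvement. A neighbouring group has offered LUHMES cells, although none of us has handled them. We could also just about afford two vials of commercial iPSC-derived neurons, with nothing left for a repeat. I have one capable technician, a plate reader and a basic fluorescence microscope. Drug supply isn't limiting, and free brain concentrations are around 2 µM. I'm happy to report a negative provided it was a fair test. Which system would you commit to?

I'd commit to LUHMES, provided the neighbours will train your technician. They become postmitotic human neurons in about a week and allow repeats, whereas the iPSC vials could go entirely on optimisation.

1. In weeks one and two, borrow growing cultures, reagents and their exact protocol, including polyornithine/fibronectin coating. Confirm differentiation with βIII-tubulin staining.
2. In week three, titrate peroxide, starting around 10 to 300 µM, to kill half of the day-six neurons in 24 hours. Fix your endpoint and smallest meaningful effect now.
3. In weeks four and five, run three or four staggered differentiations. Pretreat for 24 hours with 0.2, 0.6, 2 and 6 µM drug, making 2 µM the primary comparison. Include vehicle, drug-only and N-acetylcysteine controls. Count live cells blind with calcein and Hoechst, adding dyes without washing because the neurons lift easily.
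4. Keep week six for writing and, if possible, measuring one damage marker from your mouse study.

If N-acetylcysteine protects and your confidence interval excludes meaningful protection at 2 µM, you have a fair negative under those conditions.

Should the cultures not be healthy by the end of week two, use SH-SY5Y differentiated for seven days with 10 µM retinoic acid. Start those in parallel so that switching costs no time. In SH-SY5Y, low-serum DMEM may hide a compound's protection even when N-acetylcysteine works. To check this for your drug, compare your pilot medium with serum-free Neurobasal-A plus 0.4% antioxidant-free B27, switching a day before challenge and titrating peroxide to equal killing in each.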